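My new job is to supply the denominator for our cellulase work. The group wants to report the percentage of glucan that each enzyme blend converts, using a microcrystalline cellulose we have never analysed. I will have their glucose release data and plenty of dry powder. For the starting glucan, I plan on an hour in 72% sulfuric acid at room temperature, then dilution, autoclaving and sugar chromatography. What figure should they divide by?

Conversion is glucan released divided by glucan supplied, so any cellulose my acid leaves undissolved will flatter every enzyme blend. An hour dissolves Avicel PH-101 almost completely but leaves residue with Emcocel HD90. That evidence covers only one batch, so I must test ours.

I'll run triplicates beside Avicel, centrifuge the hydrolysates and look for pellets. Then I'll multiply hexose masses by 0.90 and pentose masses by 0.88, and compare their sum with the weighed dry mass. Scaling the sugars to 100% would conceal anything missing.

With no pellet and recovery within replicate scatter of Avicel's, my figure stands. Otherwise, I'll consider moisture, lignin, extractives and sugar degradation, and repeat with both ball-milling and a four-hour swell at room temperature. Even that leaves about 6–7% of Emcocel's mass unaccounted for.

If glucose rises without loss of xylose or mannose, I'll give the group the higher glucan value and report the remaining shortfall, since any glucan still missed would inflate their conversions.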